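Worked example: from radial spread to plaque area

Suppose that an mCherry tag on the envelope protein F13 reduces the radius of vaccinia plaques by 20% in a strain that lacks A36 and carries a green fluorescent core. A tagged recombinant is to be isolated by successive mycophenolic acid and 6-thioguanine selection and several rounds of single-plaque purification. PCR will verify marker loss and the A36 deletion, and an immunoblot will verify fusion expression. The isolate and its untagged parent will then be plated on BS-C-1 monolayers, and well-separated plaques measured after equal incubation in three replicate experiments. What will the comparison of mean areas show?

A vaccinia plaque grows outward from one infected cell as virus passes to neighbouring cells, leaving a roughly circular patch. Its radius records how far infection has travelled, and its area is π times the square of that radius. Any proportional change in radius must therefore be squared to give the change in area.

Without A36, the virus cannot make the actin tails that speed cell-to-cell spread, so both strains will form small plaques. Could they be too small for a further reduction to be seen? That would require plaques only a cell or two wide, with outlines set mainly by the size of individual cells. A36-deficient virus still spreads across many cells over a few days, and the green core lets both strains be outlined under the microscope in the same channel. The deletion lowers the baseline for both and leaves the comparison intact.

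If the parent's plaques have radius r, the tagged virus's plaques have radius 0.8r. The ratio of their areas is π(0.8r)² / πr² = 0.64. For illustration, a parental radius of 0.30 mm would fall to 0.24 mm, and the area would fall from about 0.28 to 0.18 mm².

Individual plaques will vary, but across the three experiments **the tagged isolate's mean plaque area will be about 64% of its parent's, a reduction of about 36%.**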